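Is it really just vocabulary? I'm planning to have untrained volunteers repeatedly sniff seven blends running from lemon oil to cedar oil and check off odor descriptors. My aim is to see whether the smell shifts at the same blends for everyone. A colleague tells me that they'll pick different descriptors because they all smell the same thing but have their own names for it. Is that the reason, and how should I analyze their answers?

That explanation is only a possibility. Even in electrically evoked touch, where people choose different words yet largely agree on which stimuli differ, it hasn't been shown, and they may really have different sensations.

You can answer your question without settling it. Check whether your volunteers mark the same shifts with different descriptors, which descriptor-by-descriptor correlation would miss even with baselines removed.

For each volunteer, find the proportion of sniffs on which each blend gets each descriptor. Calculate the distance between two blends as √Σ(p − q)², where p and q are their proportions and the sum covers all descriptors. Correlate the 21 unique distances between volunteers, and separately correlate their descriptor proportions. Compare both with shuffled blend labels, over the whole series and within clusters.

If nothing beats chance, look at split-half reliability, and if descriptors perform equally well, use either. Where distances beat descriptors and chance, report that the smell changes at shared places: at one broad boundary if they win only overall, and at finer steps if they win within clusters too.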